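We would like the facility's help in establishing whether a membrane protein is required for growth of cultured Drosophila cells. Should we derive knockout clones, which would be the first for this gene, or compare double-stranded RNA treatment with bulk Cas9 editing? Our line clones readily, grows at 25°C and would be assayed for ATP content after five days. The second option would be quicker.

We recommend the clones. The quicker design passes two treatments through a single gauge of general health. Whenever a check shares a vulnerability with the thing being checked, a match proves less than it appears to. A network trained on artificial dye mixtures, for instance, can excel on more artificial mixtures yet fail on real ones, probably because both artificial sets have spectral details that real samples don't reproduce.

For you, off-target silencing and damage from cutting could each lower ATP, making an unnecessary protein look vital. In whole flies, RNAi and somatic CRISPR can agree on sickness absent from nulls. Whether your cells would behave that way is unknown, but agreement alone couldn't exclude it.

We would isolate two independent clones, confirm by sequencing that every gene copy is disabled, and measure growth under your assay conditions, attempting rescue of any defect. Failure to recover clones would itself need a rescue test. If the nulls grow normally, we would apply both reagents to null and parental cells side by side. Harm confined to parental cells would fit genetic compensation in the clones. Harm that persists in the nulls would mark that reagent's effect as an artifact.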